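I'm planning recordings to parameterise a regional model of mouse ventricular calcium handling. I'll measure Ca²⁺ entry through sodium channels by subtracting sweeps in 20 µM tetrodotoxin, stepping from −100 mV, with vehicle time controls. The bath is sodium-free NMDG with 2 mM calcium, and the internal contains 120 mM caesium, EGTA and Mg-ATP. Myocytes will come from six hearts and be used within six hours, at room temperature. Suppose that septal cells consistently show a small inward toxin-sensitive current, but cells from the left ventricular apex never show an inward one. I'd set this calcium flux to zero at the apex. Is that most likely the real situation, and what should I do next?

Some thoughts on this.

Toxin subtraction reports the net movement of every ion through the blocked channels, so equating it with calcium entry requires that nothing else permeates. Rundown could distort the difference, but the time controls address that. Citrate supplied with tetrodotoxin can bind calcium, though the usual amount is small against 2 mM. Incomplete block is also minor, since 20 µM inhibits most current through even the relatively resistant cardiac isoform.

That leaves the substitute ions. External NMDG is effectively impermeant. Caesium is included to suppress potassium currents, but it also passes weakly through sodium channels. Ordinarily this hardly matters. Here there is 120 mM inside and none outside, opposing a tiny current carried by 2 mM calcium. Outward caesium current could therefore match or exceed calcium entry, and because the toxin blocks both, both survive the subtraction. Vehicle controls cannot separate them.

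An inward septal current would then mean that calcium entry outweighs caesium exit, while a flat or outward apical trace could conceal continuing entry. Lower channel density alone would shrink the current without reversing it, but could push an already small remainder into the noise. A modest difference in selectivity or residual internal sodium could change its sign. Consistency across six hearts would not exclude either explanation, and the septal flux could be underestimated too.

Zero apical flux is therefore probably not the real situation, especially as apical myocytes have abundant sodium channels. Masking by caesium is a credible explanation, although its size is uncertain. The next step is to repeat the subtraction in both regions with internal caesium replaced by NMDG, keeping the pipette sodium-free and covering a range of test voltages. Confirm that any inward current revealed grows when external calcium is raised. Fit the model to those recordings, and if the apex still shows nothing, use the detection limit as an upper bound.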